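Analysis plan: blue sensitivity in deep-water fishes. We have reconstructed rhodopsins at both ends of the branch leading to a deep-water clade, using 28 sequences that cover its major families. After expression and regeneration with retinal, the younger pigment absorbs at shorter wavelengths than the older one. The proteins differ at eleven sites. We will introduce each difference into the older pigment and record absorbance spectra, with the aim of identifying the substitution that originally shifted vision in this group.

Placement will be checked before mutagenesis. With so few sequences, later independent gains can be reconstructed as one ancient substitution, which would still shift the spectrum.

We will gather all usable homologs, including transcriptomes, early-branching members of each family and close outgroups, then re-estimate the tree, both ancestors and their differences. For each candidate, we will check posterior probabilities at both nodes, count origins and subsample to see whether placement stabilizes. Revised candidates will be tested in the revised older pigment. We will report a likely historical cause only where placement and effect both hold. Effect alone will be reported as sufficiency.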